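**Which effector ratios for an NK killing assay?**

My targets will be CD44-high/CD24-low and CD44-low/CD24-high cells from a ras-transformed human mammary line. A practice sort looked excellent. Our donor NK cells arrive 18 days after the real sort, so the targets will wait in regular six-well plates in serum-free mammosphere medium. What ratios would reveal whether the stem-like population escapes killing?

People commonly hold sorted cells in mammosphere medium to protect stemness, but on regular plates this can erase the comparison. Attached stem-like cells give rise to epithelial CD44-low/CD24-high cells within two weeks, and the non-stem wells die off. The medium's reputation comes from suspension culture, where enrichment largely reflects selective survival.

Keep both sets of targets attached in equal parts DMEM and F12, adding 10% foetal calf serum, EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL. Both phenotypes can last about a month this way, which covers your wait. Start above 99.5% purity, then run CD44/CD24 alongside parental cells every week and on the day you add effectors.

Not every lab finds the same stability, and serum itself is not proven to be the reason. Before booking donors, give each fraction 14 days in each medium and examine survival, shape and staining.

With verified targets, try 1:1, 5:1, 10:1 and 20:1, including target-only wells to measure each fraction's spontaneous death.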